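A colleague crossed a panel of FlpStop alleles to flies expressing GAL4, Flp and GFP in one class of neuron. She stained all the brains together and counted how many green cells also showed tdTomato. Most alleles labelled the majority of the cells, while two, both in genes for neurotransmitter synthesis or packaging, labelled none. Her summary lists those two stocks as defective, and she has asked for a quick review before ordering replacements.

The verdict is premature. GAL4 and Flp do not guarantee signal from a reporter inside a gene, because cells that silence the gene may silence the reporter too, although that mechanism is unproven. She should establish which transmitter her neurons use and predict each allele separately. Genes for another transmitter may well give zero. Her successful alleles already vouch for the driver, so she should now cross both dark lines to nSyb-GAL4 with UAS-Flp. Patterned labelling would clear the stocks and make her zeros valid. Only continued darkness would implicate the stock or cross.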